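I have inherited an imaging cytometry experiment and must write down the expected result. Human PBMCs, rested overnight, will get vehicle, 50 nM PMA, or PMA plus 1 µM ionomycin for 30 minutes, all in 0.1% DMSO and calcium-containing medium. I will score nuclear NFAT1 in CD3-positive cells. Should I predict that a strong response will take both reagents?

Solvent effects would be most people's first concern, but DMSO is matched across the tubes.

I am applying a rule about full activation to an early signal, which misleads when a single input has its own route to the step being measured. NF-κB is such a case. At this dose and time, PMA alone lowers IκBα and raises phospho-p65 in essentially all T and B cells, though not robustly in monocytes, probably because protein kinase C drives IκB kinase.

For NFAT1, PMA has no such route, although ionomycin does, so these tubes can show a need for ionomycin but not for both reagents. Its entry into the nucleus depends on calcineurin, which needs the calcium rise that ionomycin provides and PMA does not. I will run the experiment unchanged and make the usual prediction: NFAT1 will stay largely cytoplasmic with vehicle or PMA, and become nuclear when ionomycin is included.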